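**Choosing metabolites for add-back**

Gentamicin kills bacteria that emerge from cultured macrophages. An isolate that frequently slips out alive therefore leaves few colonies when the macrophages are lysed and plated, and is mistaken for one that they kill easily.

Conversely, blocking nucleoside transporters can increase the uridine found in control cells during an uptake assay, possibly by preventing its escape. Either way, contents depend on the exit as well as the supply.

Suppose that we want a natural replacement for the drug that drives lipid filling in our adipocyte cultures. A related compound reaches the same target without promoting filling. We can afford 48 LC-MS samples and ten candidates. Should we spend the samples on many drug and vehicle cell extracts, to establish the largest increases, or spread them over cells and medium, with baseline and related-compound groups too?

Cell extracts correspond to the macrophage lysate, and a secreted metabolite to the escaping isolate. An increase might, like the uridine, merely reflect retention. Extra replicates would fix neither ambiguity, and we could discard a working replacement.

Take the second design. A metabolite that drops in cells can still mimic the drug, possibly because it is exported.

1. Sample cells and medium from all four groups, with six replicates, before filling begins.
2. Keep significant changes in both directions.
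3. Rank by specificity: drug differs from both controls, while the related compound resembles vehicle.
4. Integrate candidates in raw medium data without a threshold. Promote rises, but retain undetectable candidates.
5. Test the top ten across doses for filling and viability.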